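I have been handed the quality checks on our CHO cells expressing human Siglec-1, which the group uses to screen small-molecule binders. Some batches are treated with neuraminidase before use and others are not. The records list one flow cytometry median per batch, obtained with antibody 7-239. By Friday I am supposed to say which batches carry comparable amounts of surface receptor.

I cannot compare those medians across treatments. A cell's own sialic acids can conceal Siglec-1 from 7-239 despite its nanomolar affinity, so digested batches may look richer simply because their receptor is exposed. Clone 7D2 also blocks ligand binding, yet it shifts little, so I will match batches with that. This behavior is not established for CHO cells, so I will first split one batch between enzyme and buffer and stain with each clone separately. If only 7-239 rises appreciably, I will attribute the gain to access.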